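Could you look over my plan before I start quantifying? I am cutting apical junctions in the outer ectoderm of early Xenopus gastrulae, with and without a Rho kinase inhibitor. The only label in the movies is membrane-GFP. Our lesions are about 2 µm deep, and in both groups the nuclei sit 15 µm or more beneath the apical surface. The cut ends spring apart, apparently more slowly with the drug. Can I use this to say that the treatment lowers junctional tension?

Measure the initial separation speed of the two vertices, since that is the quantity that reflects tension before the cut. Plot their distance against time and fit the slope over the earliest, roughly linear part, using the same interval in both groups.

Your membrane label is sufficient. Outward movement becomes suspect in thin, overlapping cells, where a nucleus can lie directly under the target and be hit along with it. With lesions 2 µm deep and nuclei at least 15 µm down under both conditions, your cuts cannot reach them, so use the movies you have.

Code the files so that you track them without knowing the treatment. Compare junctions of similar length, position and stage, cut at the same laser settings, and check that uncut junctions hardly move over that interval. Average the cuts within each embryo, then compare groups while accounting for clutch.

If treated embryos recoil more slowly, you can report evidence of reduced tension. State the usual assumption that the drug has not substantially changed viscous resistance.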